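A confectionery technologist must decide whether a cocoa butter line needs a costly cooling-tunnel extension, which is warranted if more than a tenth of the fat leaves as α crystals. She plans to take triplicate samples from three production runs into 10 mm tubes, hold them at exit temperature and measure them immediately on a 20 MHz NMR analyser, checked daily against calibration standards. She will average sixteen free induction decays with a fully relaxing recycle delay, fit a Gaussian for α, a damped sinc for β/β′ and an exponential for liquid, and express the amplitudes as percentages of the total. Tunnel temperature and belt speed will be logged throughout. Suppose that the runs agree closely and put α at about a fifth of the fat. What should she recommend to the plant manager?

A reading of one fifth is double the threshold, so only a large systematic error would reverse the decision. Saturation is an unlikely source because the recycle delay allows full relaxation, and proton content per gram is essentially the same in every phase. Prompt measurement at exit temperature limits changes in the sample, and any delay would tend to convert α into more stable forms. Receiver dead time hides the earliest solid signal, making the amplitudes dependent on extrapolation and therefore on the chosen curves.

Those curves are the main concern. The instrument distinguishes solid from liquid easily because their decay times differ enormously. The crystal forms, however, all decay within a few tens of microseconds and differ only in shape. The fit assumes that one damped sinc describes all the β and β′ material, leaving the Gaussian to represent α alone. Freshly cooled cocoa butter can contain several packings, along with small crystals and disordered or partly mobile chains. Any signal from these that the sinc fails to describe can be absorbed by the Gaussian. A sizeable apparent α fraction could thus arise in fat containing little or none, particularly if the butter was tempered to crystallise as form V.

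The existing checks would not expose this. Routine calibration standards verify instrument response and the solid-to-liquid ratio, but they do not contain cocoa butter polymorphs in known proportions. Averaging reduces noise, and agreement between runs shows a steady process, while the same fitting error would recur every time. The tunnel logs might make α plausible but cannot measure it.

She should recommend deferring the purchase until one check is complete: compare the NMR fit with X-ray diffraction at exit temperature, on fresh line samples and on well-tempered, α-free butter. The extension is warranted if diffraction supports more than a tenth α. It is fairly certain that the present fit alone cannot establish this, although the true fraction could still prove to exceed the threshold.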